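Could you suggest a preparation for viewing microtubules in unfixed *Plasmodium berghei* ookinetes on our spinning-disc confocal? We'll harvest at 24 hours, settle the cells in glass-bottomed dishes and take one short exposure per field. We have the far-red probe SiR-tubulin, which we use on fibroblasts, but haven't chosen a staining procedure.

Bleaching is the common fear, but single short exposures make it a minor one. What concerns me is moving a probe from accessible cells to ones with quite different coverings, since whatever it can't reach looks absent. The rod inside a tadpole's tail similarly stains for RNA when cut open, yet barely stains when sealed. Your ookinetes could be the sealed rod, with complete arrays that look empty.

Another probe, Tubulin Tracker Deep Red, labels 4-hour zygotes but can miss intact ookinetes, though labs disagree. For SiR-tubulin that's only grounds for a test. Stain one aliquot directly. Give another 250 µg/mL lysophosphatidylcholine for 2 minutes and wash before staining, which lets Tubulin Tracker into some cells. If only the treated aliquot shows peripheral signal, adopt the gentlest effective treatment, and check apparent defects by immunofluorescence.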